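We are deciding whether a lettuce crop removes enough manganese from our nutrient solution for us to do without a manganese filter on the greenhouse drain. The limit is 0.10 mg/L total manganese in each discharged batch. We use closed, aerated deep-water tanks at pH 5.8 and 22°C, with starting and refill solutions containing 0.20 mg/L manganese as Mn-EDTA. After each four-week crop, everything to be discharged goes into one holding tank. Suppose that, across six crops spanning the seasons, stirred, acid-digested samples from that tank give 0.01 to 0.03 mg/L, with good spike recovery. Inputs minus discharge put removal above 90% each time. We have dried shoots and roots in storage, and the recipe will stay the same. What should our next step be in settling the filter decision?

The limit applies to total manganese in each discharged batch, and six crops across the seasons gave 0.01 to 0.03 mg/L against an allowance of 0.10. The feed contains twice the limit, so removal is necessary. What matters is whether manganese could reach the drain without appearing in those measurements.

It enters as Mn-EDTA, and some may be released as other metals compete for the chelator. From there it can enter shoots, bind to roots, lodge in biofilm or precipitate as oxide. Chemical oxidation is slow at pH 5.8, although microbes could do it in aerated tanks. The removal figure therefore does not prove that lettuce took it all up.

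Manganese in harvested plants leaves the system, while any deposits either stay behind or come loose. Loose material could mislead if samples were filtered or drawn above settled sludge. Here, everything discharged enters one tank, which is stirred before sampling, and the samples are digested, so particles and chelated metal are both counted. A growing deposit might eventually slough, but six crop turnovers show no sign of that, and the worst batch would have to more than triple to fail.

Transpiration concentrates the remaining solution and refills add more manganese, but both effects are already included in the final concentration. Closed tanks leave no routine side stream. In the laboratory, good spike recovery argues against losses during digestion or suppression by nutrient salts, and ordinary analytical scatter is small beside the margin.

Digesting the stored shoots and roots would show how much ended up in the crop. Yet a high recovery would support going without a filter, and a low one would leave the same six compliant batches from an unchanged process. That analysis would not alter the purchase.

The next step is to close the decision in favor of no manganese filter, using the six discharge results as the record and leaving the tissues unanalyzed. As a precaution, I would keep the same total manganese test before releasing each batch, including any containing tank washings. I am quite confident that discharge will stay within the limit under this recipe and cropping routine.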